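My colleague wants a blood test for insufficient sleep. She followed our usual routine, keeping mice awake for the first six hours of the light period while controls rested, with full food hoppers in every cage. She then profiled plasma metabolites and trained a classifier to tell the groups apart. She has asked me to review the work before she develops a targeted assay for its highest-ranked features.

The assay should wait, because the classifier may be detecting nutritional state. Cross-validation would not reveal that. Even with full hoppers, sleep-deprived mice can drop around 5% in weight. Their intake may be unchanged or more than double, and laboratories get mixed results, so she needs to check her own animals.

She should first record intake, minus spillage, and compare final weights with each animal's average at the same hour on two earlier days.

Extra eating calls for matched intake or food removal in both groups, though it does not rule out a deficit. Weight loss calls for more than pair-feeding, since sleepers can hold their weight on the same ration. She should add undisturbed, fasted mice, tune the fast to the same loss, and confirm that they sleep. She could also supplement deprived mice until weight holds, with diet-matched controls. Both approaches still need validation.

Blood should be drawn at one circadian time, before refeeding, and assayed for corticosterone because stress remains a possible cause. Features separating deprived mice from both fed and fasted sleepers deserve priority.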